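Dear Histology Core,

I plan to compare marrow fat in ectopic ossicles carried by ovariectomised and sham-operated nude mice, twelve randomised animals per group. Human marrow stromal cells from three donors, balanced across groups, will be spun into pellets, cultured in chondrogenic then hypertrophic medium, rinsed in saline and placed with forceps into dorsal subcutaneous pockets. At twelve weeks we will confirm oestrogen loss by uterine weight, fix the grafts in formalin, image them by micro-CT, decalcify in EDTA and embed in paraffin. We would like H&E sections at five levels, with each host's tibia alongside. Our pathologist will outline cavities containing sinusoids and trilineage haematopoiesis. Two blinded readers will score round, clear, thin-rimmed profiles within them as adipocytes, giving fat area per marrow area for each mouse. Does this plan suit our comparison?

Thank you for setting out the preparation, since it determines whether fat can be scored by shape. Paraffin processing extracts lipid, so an adipocyte is recognised as an empty space. That works in ordinary marrow because little else leaves a round, thin-rimmed hole. In engineered grafts, dissolved polymer beads, oily carriers or scaffold pores can imitate it. Your pellets contain no scaffold, are rinsed in saline and are placed with forceps, so there is no evident source of such spaces.

Residual hypertrophic cartilage could also mislead, because its enlarged lacunae can look empty. However, these sit within conspicuous matrix, unlike the delicate rims of adipocytes, and should fall outside the outlined marrow. Sinusoids are usually distinguishable by their endothelial lining, irregular shape and red cells. Host subcutaneous fat is a relevant concern because it may expand after ovariectomy, but scoring only within confirmed marrow cavities excludes it. Requiring haematopoiesis could omit a completely fatty cavity, although outlining whole cavities retains their fat-rich regions, and your result is properly understood as fat within established haematopoietic marrow.

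The grafts will probably vary in size and maturity with donor, but you have balanced donors across groups, sampled five levels and normalised to marrow area. Formalin followed by EDTA preserves the outlines well, and prior micro-CT will not disturb them. Female nude mice can have reduced ovarian function, which might narrow the contrast, but uterine weights will show whether the groups separated, and the tibiae will show whether native marrow responded. H&E cannot tell you whether the adipocytes are human or murine, but your comparison of total fat does not depend on their origin.

The plan suits your comparison, and we suggest going ahead as written. We are fairly confident that the profiles you score will be true adipocytes, and the risk of an artefact creating a difference between the groups appears low.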